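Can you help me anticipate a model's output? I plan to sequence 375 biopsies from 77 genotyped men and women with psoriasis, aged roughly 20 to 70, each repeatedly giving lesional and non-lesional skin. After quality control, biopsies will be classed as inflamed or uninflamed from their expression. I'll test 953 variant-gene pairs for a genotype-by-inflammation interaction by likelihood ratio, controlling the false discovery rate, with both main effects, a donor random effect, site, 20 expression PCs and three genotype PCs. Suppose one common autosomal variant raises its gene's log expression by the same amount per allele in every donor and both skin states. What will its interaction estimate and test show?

I start with what the interaction measures, which is the difference between the per-allele slopes in inflamed and uninflamed skin. Here the slopes are equal on the log scale, so, provided that is the scale modelled, the genotype main effect captures the whole effect. A large inflammation effect simply shifts the line.

I wonder whether age and sex, absent as explicit covariates, could distort this if the PCs capture them poorly. Their stable effects belong to the donor, so they largely go into the random effect and cancel when states are compared within a person. To bias the interaction, they would have to alter this gene's response to inflammation and also track genotype. An autosomal variant should be essentially independent of both, with chance correlations of roughly 0.1 among 77 donors. I would expect a little noise from that, with no systematic shift.

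I also consider that the inflammation labels and PCs come from expression itself. The variant would need to drive those summaries appreciably to create an artefact, and one gene among thousands is unlikely to. Mislabelling some biopsies cannot separate two identical slopes either.

I therefore expect an interaction estimate near zero, within sampling error, with a confidence interval that usually includes zero. The likelihood ratio statistic should follow approximately a chi-squared distribution with one degree of freedom, so its p-value will be roughly uniform, falling below 0.05 about one time in twenty. The pair is very unlikely to survive false discovery correction, and its real effect will appear as a positive genotype main effect.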